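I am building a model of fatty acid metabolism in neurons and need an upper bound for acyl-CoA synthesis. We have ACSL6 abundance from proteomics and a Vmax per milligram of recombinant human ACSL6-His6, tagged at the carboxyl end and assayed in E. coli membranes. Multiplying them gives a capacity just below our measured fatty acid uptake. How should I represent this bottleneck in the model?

Remeasure Vmax with a native carboxyl end before putting any bottleneck in the model. ACSL6 with a short C-terminal tag can work at about a tenth of the rate of an N-terminally tagged version while giving convincing kinetics. That error would pass straight into your capacity and could create the entire shortfall.

Move His6 and a short linker to the amino end, retain the whole coding sequence, and stop translation at the natural position. Prepare separate membranes for this version, the old one, untagged enzyme and empty vector. Determine enzyme content with a single ACSL6 antibody, including monomers and dimers. Run substrate curves at about 0.1 mM Triton X-100, consuming less than 20% of the substrate. Subtract the vector background, divide by enzyme content and refit.

Then calculate capacity = Vmax per milligram of ACSL6 × milligrams of neuronal ACSL6, preferring the untagged value if they differ.

Laboratories have had mixed results, and your His tag may behave differently from other tags. Check old against new directly, since neither a tenfold correction nor literature on similarly tagged enzyme can supply your bound.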